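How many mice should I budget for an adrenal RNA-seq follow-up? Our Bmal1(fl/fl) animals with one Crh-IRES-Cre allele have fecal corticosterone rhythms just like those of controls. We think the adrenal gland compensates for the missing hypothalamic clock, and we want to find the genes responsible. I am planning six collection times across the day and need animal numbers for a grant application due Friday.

Budget for different mice first. One Crh-IRES-Cre copy leaves BMAL1 in paraventricular CRH neurons, so there may be nothing to compensate for. Intercross your animals and genotype both Crh alleles to find the Crh(Cre/Cre); Bmal1(fl/fl) quarter. Add Crh(Cre/Cre); Bmal1(+/+) controls for knock-in side effects, proceeding only if they are normal. Findings are limited and vary between labs, so co-stain CRH and BMAL1 at both Cre doses yourself. Then remeasure corticosterone in constant darkness, and size the sequencing only if verified knockouts still give you something to explain.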